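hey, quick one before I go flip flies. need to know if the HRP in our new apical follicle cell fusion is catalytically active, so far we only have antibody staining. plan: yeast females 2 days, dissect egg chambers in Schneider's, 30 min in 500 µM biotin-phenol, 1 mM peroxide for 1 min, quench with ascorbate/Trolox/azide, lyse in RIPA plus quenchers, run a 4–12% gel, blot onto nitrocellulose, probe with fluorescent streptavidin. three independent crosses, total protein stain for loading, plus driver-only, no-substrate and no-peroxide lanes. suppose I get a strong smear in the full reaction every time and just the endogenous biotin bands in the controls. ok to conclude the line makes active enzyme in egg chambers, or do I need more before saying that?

A streptavidin smear appears when a peroxidase converts biotin-phenol into radicals that attach to nearby proteins. The usual recipe comes from cultured cells, where reagents reach the enzyme easily and native peroxidase activity is generally low. Egg chambers could differ on both counts.

Access is a reasonable concern because the apical follicle cell surface faces inward, toward the germline, behind the basement membrane and epithelium. Older chambers also develop tighter junctions and eggshell layers. However, poor penetration would weaken labelling and make a negative result ambiguous. A strong smear would show that enough substrate and peroxide had reached an active enzyme.

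The more serious question is whose enzyme that is. Ovaries have their own peroxidases, including activity that crosslinks the chorion, and these could plausibly oxidise biotin-phenol. Omitting substrate or peroxide would not distinguish them from HRP, since both need the same reagents. The driver-only lane does distinguish them, because it puts the same tissue through the full reaction without the fusion. Similarly yeasted females should supply broadly similar stages, and a chance excess of late chambers is unlikely to explain an all-or-nothing difference across three crosses.

Labelling after lysis is also unlikely, with quenchers present both before and during extraction, and it would still require active enzyme. Naturally biotinylated carboxylases give discrete bands, which the controls account for, while the total protein stain excludes underloaded controls. The blot cannot show that labelling is confined to the apical surface, or what fraction of the fusion has folded and acquired heme. Active HRP still passing through the secretory pathway could contribute, but the proposed claim allows for that.

Go ahead as planned. If the smear appears consistently and only with fusion, substrate and peroxide together, it is reasonable to conclude with high confidence that the line makes active enzyme in egg chambers. The risk of a misleading positive is low, and that statement needs no further experiment.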